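Have you ever wondered why a consistent test can retest badly? When people are told to attend to a shape or its details, their bias scores agree between halves of a session, yet poorly between weeks, probably because a passing state colors both halves. Agreement within one occasion hides whatever belongs to that occasion. That brings me to your plan.

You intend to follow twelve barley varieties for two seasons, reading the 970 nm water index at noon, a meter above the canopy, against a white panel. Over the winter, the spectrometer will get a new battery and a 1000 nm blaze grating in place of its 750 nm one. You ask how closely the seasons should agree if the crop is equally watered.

All your repeats within a year share equipment that changes between years, and a shared influence moves readings together without scattering them. Each season is one testing session, with the grating as its passing state. Expect tight replicates, then, but possibly a step between years that mimics wetter or drier barley. I can't tell you its sign, and the slim evidence comes from wheat.

Happily, a grating's effect can be calibrated more readily than a mood. Changed optics can offset this index even after white referencing, so before the upgrade, borrow a unit with the new configuration and read wet and dry plots simultaneously with both. Correct to one scale using the mean difference, or Deming regression if the difference trends with the index. On another day's plots, corrected differences should center on zero.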